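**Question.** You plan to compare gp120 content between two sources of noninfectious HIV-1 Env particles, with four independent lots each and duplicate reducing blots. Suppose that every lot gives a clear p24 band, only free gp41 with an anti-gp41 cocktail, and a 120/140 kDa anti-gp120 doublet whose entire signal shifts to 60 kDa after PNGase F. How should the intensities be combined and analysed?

**Model answer.** Combining bands assumes that they share an identity, which is risky if it rests on a probe that overlooks some forms. An anti-gp41 cocktail can detect free gp41 yet miss gp160 near 140 kDa, so summing a doublet can inflate gp120.

That requires the upper band to contain the longer precursor polypeptide, which would run near 90 kDa without its glycans. Here all the signal converges at 60 kDa, so both bands are gp120 glycoforms, regardless of the cocktail result.

Sum their background-subtracted, unsaturated anti-gp120 intensities and normalise to p24. Average the duplicate blots to obtain one value per lot. Then compare the sources with four replicates each, reporting the difference and its confidence interval.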